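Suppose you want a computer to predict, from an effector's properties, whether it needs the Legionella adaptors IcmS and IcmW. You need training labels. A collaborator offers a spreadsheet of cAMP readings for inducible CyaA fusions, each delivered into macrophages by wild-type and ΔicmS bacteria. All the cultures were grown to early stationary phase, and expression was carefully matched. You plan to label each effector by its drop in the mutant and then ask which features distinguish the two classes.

Your model could learn from false labels. On entering stationary phase, the mutant alone degrades DotL, the transporter's coupling protein, so even effectors that need no adaptor show a drop. Careful matching cannot remove a defect that only one strain develops. Ask for new measurements before you train anything. Because Dot/Icm functions during exponential growth, your collaborator can induce early in that phase, wait about two and a half hours, and harvest late in it, before DotL declines. Accept the labels when RalF, an independent effector, exports normally from the mutant and SdeA, a dependent one, does not.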